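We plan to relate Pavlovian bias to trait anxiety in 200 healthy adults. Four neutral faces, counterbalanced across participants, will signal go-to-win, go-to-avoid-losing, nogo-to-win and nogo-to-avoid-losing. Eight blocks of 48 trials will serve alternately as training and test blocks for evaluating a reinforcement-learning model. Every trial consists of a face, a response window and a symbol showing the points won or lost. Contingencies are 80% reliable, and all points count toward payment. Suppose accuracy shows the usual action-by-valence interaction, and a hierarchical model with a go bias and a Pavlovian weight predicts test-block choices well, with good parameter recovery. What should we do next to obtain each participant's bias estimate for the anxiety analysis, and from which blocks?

Each participant supplies 384 trials, or 96 per face. Every trial ends with an outcome and every point counts, so training and test blocks are the same experience for the participant. The labels belong to the analysis, and learning continues through both.

If the test blocks withheld feedback, they might measure a different expression of bias, but they do not. Nor does reusing them make the anxiety analysis circular, because the model was evaluated on choices without reference to anxiety. Once that evaluation is finished, the split has done its job.

The number of trials deserves more thought. With only a dozen per face, the Pavlovian weight would be hard to separate from learning rate and go bias. With several hundred, many people would reach ceiling, and extra trials would add little except fatigue. At 96 with 80% reliable feedback, I expect diminishing returns, but later choices should still distinguish persistent bias from slow learning. Good prediction across interleaved blocks gives no reason to suspect serious drift.

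Using only test blocks would discard the opening block, where learning is fastest, while using only training blocks would waste half the choices. Either would make the estimates noisier and weaken a correlation that is probably small already.

Face identity is counterbalanced, and a general inclination to press has its own parameter. Good recovery suggests that the parameters are separable, although it cannot establish stability over months. Individual estimates will still differ in precision, which matters when relating them to anxiety.

I would refit the validated hierarchical model to all eight blocks in their original order, carrying learned values across block boundaries, and take each participant's posterior Pavlovian weight as the bias estimate. My one precaution is to estimate the anxiety slope within that hierarchy, so that individual uncertainty carries through to the association. I am confident that this is the right use of the data, whether or not a relationship with anxiety emerges.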